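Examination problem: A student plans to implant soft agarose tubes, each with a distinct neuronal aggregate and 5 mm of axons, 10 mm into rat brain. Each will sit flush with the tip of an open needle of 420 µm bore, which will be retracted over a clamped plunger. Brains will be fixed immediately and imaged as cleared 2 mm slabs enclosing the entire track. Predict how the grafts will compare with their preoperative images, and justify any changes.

Model answer: Tearing by the microtome can be dismissed, because the thick slabs keep the blade away from the graft. Attention belongs instead on the soft object exposed at the front of an advancing tube, with a rigid stop behind it. In any such arrangement, material entering the opening loads the object along its length.

Brain supplies that load and the plunger is the stop. Flush seating merely makes the graft bear it from the start. Some grafts are therefore likely to show compressed axons and poorly separated zones, even inside intact agarose, although neither frequency nor extent can be predicted. A student who inspected only the shells could wrongly report success, and one who noticed the damage might waste time refining the withdrawal.

The change needed is to shut tissue out during descent. The student should sheathe the loaded needle in sterile, closely fitting tubing whose end has been heat-sealed, trimmed to 0.5 mm and given three longitudinal cuts. Gel trials should confirm that this tip withstands entry yet tears readily. At full depth, the needle is fixed and the sheath pulled upward to open it. Only afterwards are needle and sheath retracted over the clamped plunger.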